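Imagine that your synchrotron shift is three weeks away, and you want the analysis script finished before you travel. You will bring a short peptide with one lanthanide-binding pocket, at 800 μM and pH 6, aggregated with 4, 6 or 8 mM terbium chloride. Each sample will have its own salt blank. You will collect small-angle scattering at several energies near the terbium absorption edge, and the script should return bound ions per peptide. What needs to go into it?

The most consequential lines are those that say what a particle is made of. You will be tempted to write a homogeneous sphere of peptide and metal. For this system, that gives roughly ten times too many ions per peptide, even with the blank subtracted.

Remember that resonant scattering sees where terbium is concentrated, regardless of whether anything binds it. Your blank removes the bulk solution and leaves any enrichment within the particles. If the model has just one place to put metal, the peptide gets it all. The surplus is probably unbound salt collecting in the aggregates, although errors in contrast or hydration could also make the fit misjudge the peptide content.

So build the script in four steps.

First, subtract the blank at each energy and separate the three scattering terms using

I(q,E) = N(q) + 2f′(E)C(q) + [f′(E)² + f″(E)²]R(q).

Here N, C and R are the nonresonant, cross and resonant terms, and f′ and f″ are terbium's anomalous scattering corrections.

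Second, and above all, give the sphere three components: a peptide–terbium complex, a terbium chloride phase containing no peptide, and water.

Third, fit all three terms together. Let the program vary the ions per peptide in the complex, the density and volume fraction of each solute phase, the particle concentration and the size distribution.

Fourth, calculate the stoichiometry from the complex alone, without adding the salt phase's terbium back in. Expect about two ions per peptide. That count includes ions held outside the single pocket, so don't program a warning just because it exceeds one.

The two phases can trade contributions during fitting, which makes your answer a model-based estimate. Put those words in the output heading, and have the script print the peptide phase's ratio beneath them.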